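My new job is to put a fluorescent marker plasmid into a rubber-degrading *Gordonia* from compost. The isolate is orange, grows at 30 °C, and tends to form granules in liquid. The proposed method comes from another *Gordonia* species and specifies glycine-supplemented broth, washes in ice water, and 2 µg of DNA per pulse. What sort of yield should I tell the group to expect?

This is a sticky organism being prepared by a recipe tuned for a different one. Kinship doesn't guarantee that cells will stay separate under the same conditions. If they pack together, the outer ones probably keep DNA from the inner ones, and the electric field is probably felt unevenly.

The granules suggest that my isolate is prone to this, and the ice water might aggravate it. If so, we'd get far fewer colonies than the method promises, and might wrongly write the isolate off as untransformable.

My reason for singling out temperature is another soil actinomycete, *Nocardia cholesterolicum*. It can clump heavily and transform poorly after cold washes, and tends to do much better on both counts at room temperature. For this *Gordonia*, that is only a suspicion, so I'll promise no number yet.

I'll divide one culture between ice-cold and room-temperature washes, bring both to equal density, and chill them for the same time before identical pulses. Then I'll compare clumping by microscopy and transformants per microgram, and repeat on fresh cultures. If cold is the problem, the warmer half should be better dispersed and yield more. I'll keep the ice-water washes if the cells stay separate in them and transform well.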